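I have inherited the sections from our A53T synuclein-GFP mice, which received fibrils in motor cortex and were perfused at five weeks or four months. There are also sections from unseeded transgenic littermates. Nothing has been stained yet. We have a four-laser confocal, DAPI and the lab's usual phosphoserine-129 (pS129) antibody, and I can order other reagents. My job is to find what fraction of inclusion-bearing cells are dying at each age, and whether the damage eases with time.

First I need to decide what counts as an inclusion. Requiring both GFP and pS129 sounds rigorous, but a small subset of inclusions lacks pS129, and these often sit beside pyknotic nuclei. I would be discarding the cells I was asked to find.

If q is the negative fraction, and a and b are the pyknosis rates among negatives and positives, the overall rate is qa + (1 − q)b. Double labelling returns only b. Supposing q = 5%, a = 80% and b = 2%, I would report 2% instead of about 6%. The association is only qualitative, so I must measure all three.

My plan is as follows.

1. I will image DAPI at 405 nm, native GFP at 488, a cell marker at 561 and pS129 at 640, rotating NeuN, GFAP and Iba1 across adjacent sections.
2. I will set size and intensity thresholds on the unseeded littermates to reject even somatic fluorescence and presynaptic puncta.
3. With pS129 hidden, I will choose fields and mark intense, compact or flame-shaped GFP. Nuclear clearing helps, and roundness is unnecessary.
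4. I will match somatic inclusions to nuclei in three dimensions, then score pyknosis, pS129 and cell type independently, keeping unlabelled cells.
5. For each mouse, I will divide pyknotic inclusion-bearing cells by all inclusion-bearing cells, then split by pS129 status and cell type.
6. I will check calls, especially negatives, with anti-GFP in another channel for autofluorescence, ubiquitin or X-34 for aggregation, and TUNEL or cleaved caspase-3 for death. X-34 needs separate sections because it overlaps DAPI.

Cell type could decide the age comparison. By four months, astrocytes may hold most inclusions, and they can persist for months while affected neurons last roughly a week. A falling pooled fraction could simply mean that survivors have accumulated, so I will compare neurons with neurons.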